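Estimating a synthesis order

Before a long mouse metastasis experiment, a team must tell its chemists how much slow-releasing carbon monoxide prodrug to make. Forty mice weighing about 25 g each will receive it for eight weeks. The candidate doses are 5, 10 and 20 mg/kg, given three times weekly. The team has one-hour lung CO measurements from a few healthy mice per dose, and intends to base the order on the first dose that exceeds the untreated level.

The order depends on the dose, which these measurements cannot settle. Lung already holds substantial endogenous CO, and an effective dose may add too little to stand out. Insisting on an increase could quadruple both the order and the animals' exposure for no benefit.

Order a pilot batch first, together with CO-depleted product. Check tolerability, then compare each dose with its depleted match in about six tumor-bearing mice per group for two to four weeks. Run alternative schedules concurrently at equal weekly totals. From weekly images, estimate the treated-minus-control slope of log signal, using generalized estimating equations clustered by mouse. Commit beforehand to the lowest tolerated dose with a useful slope reduction and a 95% interval below zero, and verify it histologically.

Then calculate mass as dose × body weight × injections × mice. If 5 mg/kg three times weekly qualifies, this is 5 × 0.025 × 24 × 40 = 120 mg, before handling losses and control material. Experience with these compounds is limited, so let the pilot finish before ordering.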